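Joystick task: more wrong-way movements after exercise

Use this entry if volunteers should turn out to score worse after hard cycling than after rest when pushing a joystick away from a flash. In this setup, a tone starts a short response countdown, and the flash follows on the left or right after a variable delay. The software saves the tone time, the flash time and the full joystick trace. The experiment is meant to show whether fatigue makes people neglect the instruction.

These scores come from movements begun at many different stages of seeing the flash, because the countdown starts before the side is known. In urgent human eye movement tasks built this way, the earliest responses are guesses, accuracy falls below chance about 100 ms after the cue, and it then climbs quickly to a plateau. Hand movements need not share that shape or timing, and the eye results themselves differ between labs. If something similar holds for the joystick, however, exercise could lower scores merely by making people push sooner.

Check the saved traces before attributing anything to neglect.

1. Subtract flash time from the moment the stick starts moving. This interval matters most, since time measured from the tone does not say how long the flash was available. Keep anticipatory pushes.
2. Score the initial direction, even if it is later reversed. Within 45° of the goal is correct, and within 45° of the flash is an error. Tabulate anything else separately.
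3. For rest and exercise, plot correct / (correct + errors) against the interval. Start with sliding bins of 40 ms per volunteer or 20 ms pooled.
4. Inspect coverage. Adjust the delays until the data span at least 0–300 ms, and allow for several thousand trials per volunteer.
5. If there is a dip followed by recovery, fit the maximum of a sigmoid falling from 0.5 and a rising sigmoid. Compare dip depth, time to 75% correct and plateau height, with confidence intervals from resampled trials.

Matching curves with earlier responses after exercise indicate a change in timing. A lower plateau indicates more lapses, although it does not reveal their cause.

Act on what the plot shows. Keep the average if almost all pushes occur on the plateau. If accuracy has not stopped rising, first try lengthening the countdown to sample well beyond 300 ms. In the remaining cases, report the curves and take each condition's lapse rate from its own level section.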